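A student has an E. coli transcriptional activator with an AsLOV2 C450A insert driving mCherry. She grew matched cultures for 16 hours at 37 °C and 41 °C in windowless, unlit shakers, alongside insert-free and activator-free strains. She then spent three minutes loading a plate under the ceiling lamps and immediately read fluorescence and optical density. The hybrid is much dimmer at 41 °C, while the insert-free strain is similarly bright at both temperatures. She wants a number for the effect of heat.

Start with how the signal arises. Fluorescence F is proportional to cell number times reporter per cell, and optical density D is approximately proportional to cell number. Therefore S = F/D tracks reporter per cell, which reflects the activator's work over hours of growth.

Both heat and light can lower that activity. Despite lacking the adduct-forming cysteine, C450A can behave as though lit under prolonged blue illumination, such as 6 W/m² overnight. Growth under such a lamp would depress S at 37 °C and conceal part of the thermal response.

These cultures, however, made their reporter in unlit shakers. Their only exposure was three minutes just before reading, far too short to change the accumulated mCherry appreciably. Temperature is the only relevant difference, so the ordinary ratio applies:

Fold repression = S(37 °C) / S(41 °C).

The instrument's proportionality constant cancels. She should calculate this for each replicate pair and use the activator-free strain to see how close the warm cultures come to background. Since the insert-free strain stays bright, she can report the ratio as thermal switching, with no light correction.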